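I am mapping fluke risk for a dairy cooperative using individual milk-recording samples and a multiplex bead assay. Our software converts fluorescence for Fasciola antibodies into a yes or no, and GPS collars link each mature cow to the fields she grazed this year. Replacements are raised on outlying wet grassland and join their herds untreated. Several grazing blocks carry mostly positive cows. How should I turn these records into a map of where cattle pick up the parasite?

A map of positive cows could condemn safe fields, because untreated infections from rearing can apparently leave many animals antibody positive for years. Export the fluorescence values, plot them by age within each herd, and add faecal antigen tests and egg counts. Signals fading with age alongside scant eggs point towards persistence. High signals in old cows, strong antigen and several shedders point towards reinfection. These patterns are provisional, and ELISA cutoffs will not transfer to beads. Verify each block by testing negative cows before and after grazing, counting conversions only where other exposures are excluded.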